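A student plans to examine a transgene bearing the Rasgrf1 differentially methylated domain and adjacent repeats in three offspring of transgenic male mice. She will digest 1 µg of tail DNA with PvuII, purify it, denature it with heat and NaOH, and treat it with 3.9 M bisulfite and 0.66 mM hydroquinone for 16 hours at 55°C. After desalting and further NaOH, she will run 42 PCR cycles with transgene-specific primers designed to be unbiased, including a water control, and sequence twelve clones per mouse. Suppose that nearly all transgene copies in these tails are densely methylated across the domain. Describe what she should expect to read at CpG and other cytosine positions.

Her readout rests on bisulfite converting unmethylated cytosine in single-stranded DNA to uracil, which is copied as thymine, while 5-methylcytosine largely resists conversion and still reads as cytosine.

The first thing I would consider is incomplete conversion, since GC-rich repeats can reanneal and protect cytosines, making them look methylated. However, she is fragmenting and purifying a modest amount of DNA, denaturing it with both heat and alkali, and giving it a long treatment in concentrated bisulfite. Conversion should be nearly complete. She also has an internal check, because tail DNA has very little non-CpG methylation. A failure large enough to imitate dense methylation would leave many non-CpG cytosines unconverted too, and she can discard any such clone.

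The other concern is whether twelve clones represent the sample. Bisulfite destroys much of the DNA, and 42 cycles can amplify a few survivors or favour one class of molecule. But 1 µg is roughly 150,000 diploid genomes, so even 1% survival of the target leaves over a thousand templates. With unbiased, transgene-specific primers and nearly all copies methylated, a rare unmethylated class would need a roughly tenfold or greater advantage to take over. That is unlikely here, although repeated sampling of one template could limit fine estimates of the percentage.

She should expect C at nearly all CpG positions across the domain, in all or almost all twelve clones from each mouse, and T at essentially all other cytosine positions. Scattered converted CpGs, an occasional unconverted non-CpG cytosine or a rare poorly methylated clone would not alter that reading. Clones read in the opposite orientation will show the same pattern as retained G at CpGs and G-to-A changes elsewhere. The water control should give no product.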